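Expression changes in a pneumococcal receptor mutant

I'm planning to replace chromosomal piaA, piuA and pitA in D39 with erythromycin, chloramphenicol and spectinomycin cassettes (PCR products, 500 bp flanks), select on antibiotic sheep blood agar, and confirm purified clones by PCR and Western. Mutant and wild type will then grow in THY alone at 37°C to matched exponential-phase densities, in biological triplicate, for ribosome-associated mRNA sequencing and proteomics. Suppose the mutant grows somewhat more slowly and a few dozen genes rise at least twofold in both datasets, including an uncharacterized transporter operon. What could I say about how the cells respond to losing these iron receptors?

My first question is whether the cultures would still have the intended genotype after growing without antibiotics. These are double-crossover chromosomal replacements in purified, verified clones, so there is no plasmid to lose and no intact copy from which to restore the genes. Pneumococcus is transformable, but a pure mutant culture contains no wild-type donor DNA. Reversion is negligible, and omitting the drugs usefully avoids antibiotic responses in only one strain.

I next wonder about the cassettes themselves. Their promoters or terminators can alter neighbouring genes, so I would treat changes within the pia, piu and pit loci cautiously. An erm marker also methylates ribosomes and can shift translation of some proteins. That could account for individual hits, but it seems a less likely source of dozens of concordant increases than the loss of three iron receptors, particularly for a whole operon located elsewhere.

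Slower growth matters somewhat more, because matching density does not match growth rate. Some changes may reflect that slowdown, although a modest defect in exponential cultures is unlikely to explain them all. THY supplies iron, and continued growth suggests that the cells still get enough by other routes to meet most of their needs.

I would say that the triple mutant raises the ribosome-associated mRNA and protein levels of these genes, most plausibly as a response to reduced iron acquisition, with some secondary growth effects. The transporter operon is a reasonable candidate for compensatory uptake, although induction alone doesn't identify its substrate, and without total mRNA I couldn't separate transcriptional from translational control. To strengthen the interpretation, I would measure cellular iron, check whether iron supplementation or restoring a receptor reverses the induction, and see whether iron limitation induces the operon in wild type. Deleting the operon in the triple mutant and measuring iron uptake would then test its function.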